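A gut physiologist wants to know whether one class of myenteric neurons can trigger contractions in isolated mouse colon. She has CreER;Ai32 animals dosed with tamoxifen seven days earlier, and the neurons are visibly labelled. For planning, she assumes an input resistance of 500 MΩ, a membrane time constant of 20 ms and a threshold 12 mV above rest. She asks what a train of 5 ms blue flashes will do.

Light opens channels that supply a current I to a leaky capacitor, so C × dV/dt = I − V/R, with V measured from rest. Integrating over a pulse of length t, with τ = RC, gives

ΔV ≈ I × R × (1 − exp(−t/τ)).

Her values yield 0.11 mV per pA, so reaching threshold takes about 110 pA, or somewhat less because channels close slowly.

The current depends on channel number, which probably rises for weeks after recombination. A rough expectation is 10 pA after one week and 140 pA after three, giving about 1 mV and 15 mV. Visible labelling can therefore precede firing by weeks, and she should wait at least three. These currents describe a single dorsal horn line, so she must calibrate in colon, plotting peak current at −70 mV during 500 ms of light against days since dosing.

The equation says nothing about repeated spiking. Even constitutive expression leaves some spinal populations failing at 2 Hz while others, under different conditions, follow 10 Hz. She should measure spike probability and jitter at 0.1, 2 and 10 Hz with her own light, then choose a rate that works.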